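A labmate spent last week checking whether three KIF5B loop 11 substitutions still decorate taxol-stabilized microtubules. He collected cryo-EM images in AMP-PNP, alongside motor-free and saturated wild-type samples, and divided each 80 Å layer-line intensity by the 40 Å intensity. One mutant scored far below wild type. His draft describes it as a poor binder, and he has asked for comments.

That conclusion is premature. Loosely oriented heads dim the 80 Å line even at full occupancy, and the 40 Å ratio cannot correct this. He should make real-space averages from segments unselected for decoration, match protofilament number and defocus, and scale their axially averaged profiles to tubulin. He should then integrate all density outside the wall, setting motor-free to zero and saturated to one. Substantial density would change his description to "bound but disordered." Because this scale remains little tested, he should also run co-sedimentation in his AMP-PNP buffer, including a motor-only control.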